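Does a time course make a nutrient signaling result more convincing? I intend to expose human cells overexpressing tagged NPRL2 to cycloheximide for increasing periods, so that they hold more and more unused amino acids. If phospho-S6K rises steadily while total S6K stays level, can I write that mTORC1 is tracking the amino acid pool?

No, because longer treatment also gives every short-lived protein more time to decay without being replaced. A growing amino acid pool and a shrinking supply of some inhibitor could produce the same curve.

Your cells contain a candidate. NPRL2 helps restrain mTORC1 as part of GATOR1, and a heavily overexpressed GFP-tagged form can disappear from HEK293 cells within a few hours of cycloheximide. It hasn't been established that this activates mTORC1, since the unstable material might just be excess subunit with no partners. Even a steady NPRL2 band wouldn't rescue your claim, though, as other inhibitors, such as REDD1, turn over quickly too.

Your effort is better spent changing amino acids yourself. A reasonable first try is 50 minutes in medium lacking them, followed by 10 minutes with them restored, all without cycloheximide. Normalize phospho-T389 to total S6K and compare with cells that stayed starved, which tells you how well signaling recovers.

Base any amino acid claim on that experiment, and label your time course as the effect of inhibiting translation.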